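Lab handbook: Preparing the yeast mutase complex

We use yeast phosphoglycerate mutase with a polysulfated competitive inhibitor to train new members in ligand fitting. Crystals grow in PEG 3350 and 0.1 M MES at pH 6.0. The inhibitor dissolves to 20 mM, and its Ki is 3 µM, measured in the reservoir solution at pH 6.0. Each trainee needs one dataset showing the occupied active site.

The 3 µM Ki was measured under growth conditions. Charged analogues need a different soaking pH when they bind weakly where crystals grow, but this one already binds tightly, so proceed normally.

1. Soak in mother liquor containing 3 mM inhibitor at pH 6.0. This is a thousand times Ki and should fill accessible sites.
2. Cryoprotect in that solution with glycerol, maintaining the inhibitor concentration so that it cannot wash out.
3. Inspect an omit map for the whole molecule, since lattice contacts can still hinder binding.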